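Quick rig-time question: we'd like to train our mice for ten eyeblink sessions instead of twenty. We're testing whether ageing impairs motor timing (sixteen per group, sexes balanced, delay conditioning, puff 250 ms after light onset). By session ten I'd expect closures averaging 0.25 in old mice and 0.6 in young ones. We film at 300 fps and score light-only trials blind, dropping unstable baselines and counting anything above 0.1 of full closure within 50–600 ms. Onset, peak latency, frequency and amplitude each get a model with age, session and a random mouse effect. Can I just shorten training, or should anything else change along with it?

Closures of 0.25 and 0.6 meet a fixed threshold of 0.1 at very different points in their rise. The old mice must complete 40 percent of their movement before it registers, and the young mice only about 17 percent. If both groups started at the same instant and rose linearly to a peak 150 ms later, the young would cross at 25 ms and the old at 60 ms. Taking onset from that crossing would give you a 35 ms ageing deficit with identical underlying timing.

The rest of the design would not catch this. Filming at 300 fps gives ample resolution, blinding prevents scorer bias, and dropping unstable baselines removes false starts, but the delay comes from the scoring rule itself. Light-only trials keep the puff reflex out of the trace, so peak latency is safer, although small responses have noisier peaks. Modelling amplitude separately would show that it differs with age without removing its influence on onset. Frequency will also partly reflect size, since more of the old animals' responses will fall below threshold.

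Keeping twenty sessions might narrow the gap, but old mice may plateau lower, so the extra rig time is no assured cure. The remaining risk with ten is that you compare animals at different stages of learning, when timing may still be developing. Your earlier sessions help here, because the young mice should pass through amplitudes near 0.25 on their way to 0.6.

Shorten to ten sessions, with two changes to the analysis. Keep 0.1 for detecting responses, but measure onset at a fixed fraction of each response's own peak, set high enough to clear baseline noise. Then compare onset and peak latency between ages on amplitude-matched trials, drawing on those earlier sessions and retaining the mouse effect. If the age difference survives, it supports a timing impairment. If it disappears, report weaker conditioning without evidence of a separate timing deficit.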